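Does a label select only what it is named for? In fruit flies, a genetic combination aimed at the nerve cord's serotonin neurons also catches a few brain cells. Activating the whole set lengthens hungry flies' sips, so the cord may get undeserved credit. Any selection rule can include unexamined populations.

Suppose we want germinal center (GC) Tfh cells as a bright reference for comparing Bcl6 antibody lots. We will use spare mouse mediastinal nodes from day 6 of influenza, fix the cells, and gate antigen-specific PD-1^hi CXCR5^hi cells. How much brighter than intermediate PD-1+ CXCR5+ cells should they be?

The fly label admits cells from another place, and this gate can admit cells from another stage. GCs begin only after day 7, and the gate's earlier occupants can have much more Bcl6 than naive cells but no more than intermediate ones. Expect little difference, which could get a good antibody rejected. Results differ among laboratories, so verify the reference first:

1. Using a trusted lot, stain day 6 and day 14 nodes with identical gates.
2. Establish GC presence by counting GC B cells and imaging GL7+ IgD-negative areas.
3. From Bcl6 mean intensities, calculate (high − naive) / (intermediate − naive). It should start near 1 and rise well above it.
4. Accept a GC-Tfh reference only when it shows both that rise and GCs.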